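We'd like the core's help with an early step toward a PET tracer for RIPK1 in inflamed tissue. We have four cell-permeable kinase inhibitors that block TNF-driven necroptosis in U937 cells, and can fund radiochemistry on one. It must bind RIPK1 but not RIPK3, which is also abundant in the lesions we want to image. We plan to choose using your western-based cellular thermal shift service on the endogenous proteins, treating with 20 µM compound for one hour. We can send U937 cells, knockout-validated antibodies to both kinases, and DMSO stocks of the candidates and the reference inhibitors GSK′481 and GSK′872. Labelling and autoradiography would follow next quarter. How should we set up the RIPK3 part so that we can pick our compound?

All four compounds block necroptosis, which inhibition of either kinase could explain, so the choice rests on showing that one does not bind RIPK3. Knockout-validated antibodies settle band identity, and matched DMSO should take care of solvent effects. Serum can sequester compound, but cellular activity suggests that enough gets inside.

Heating is more troublesome. It reports binding only if the ligand changes how the whole protein becomes insoluble. RIPK3 can aggregate through its RHIM region and associates with chaperones, so its disappearance may not follow unfolding of the kinase domain. A compound could occupy the pocket and leave the curve unchanged, which is exactly the result we would be rewarding.

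GSK′872 looks like the safeguard, but a shift with that ligand would not guarantee one with different chemistry. At high concentrations it can also drive RIPK3 into complexes with RIPK1 and caspase-8. The clearing spin could then remove assembled protein along with denatured protein, confusing both readouts. Adding a caspase inhibitor would not prevent assembly, and a flat GSK′481 curve would say nothing about sensitivity.

Then there is the dose. At 20 µM, even a real shift could reflect weak binding that would hardly matter at tracer concentrations. We could therefore reject a good candidate as well as accept a bad one. More temperatures or replicates would not make a silent binder visible, and autoradiography comes after the money is committed.

I would take the RIPK3 decision out of the thermal shift service and order competition binding curves for all four unlabelled compounds against recombinant human RIPK3 and RIPK1. I would pick the tightest RIPK1 binder with roughly hundredfold selectivity or better. My two checks would be that the reference inhibitors show their expected preferences, and that the winner shifts endogenous RIPK1 in U937 cells. I am confident this is a sounder basis for choosing, though only moderately sure that recombinant selectivity will carry into lesions.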